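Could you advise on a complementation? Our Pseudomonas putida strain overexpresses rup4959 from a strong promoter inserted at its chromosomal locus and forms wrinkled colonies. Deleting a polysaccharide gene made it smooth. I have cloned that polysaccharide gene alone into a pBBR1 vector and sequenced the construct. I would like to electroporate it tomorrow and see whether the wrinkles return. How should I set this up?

Go ahead and electroporate. Mating is preferred when rup4959 itself rides on a pBBR1 plasmid, because those constructs have reportedly rearranged after electroporation and could give misleadingly smooth colonies. Your cyclase sits in the chromosome, and the incoming DNA is an ordinary complementation plasmid.

Transform the mutant with the construct and, separately, with empty vector. Give the wrinkled parent empty vector too. Restreak several independent transformants on selective LB and compare them after 48 hours at 30°C. Rescue by the construct, with the mutant's vector control staying smooth, supports the gene's role.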